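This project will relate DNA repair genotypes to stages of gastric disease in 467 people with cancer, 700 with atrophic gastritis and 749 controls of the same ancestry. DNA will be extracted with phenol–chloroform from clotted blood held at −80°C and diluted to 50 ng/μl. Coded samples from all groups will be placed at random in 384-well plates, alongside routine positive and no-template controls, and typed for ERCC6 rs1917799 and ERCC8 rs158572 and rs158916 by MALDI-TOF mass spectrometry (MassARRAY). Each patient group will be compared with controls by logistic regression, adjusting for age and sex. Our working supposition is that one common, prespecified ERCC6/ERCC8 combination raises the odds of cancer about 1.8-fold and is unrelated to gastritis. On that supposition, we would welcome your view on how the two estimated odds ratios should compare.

The straightforward expectation is an odds ratio near 1.8 for cancer and near 1.0 for atrophic gastritis, each relative to controls.

Genotyping error that differed between groups could distort this contrast, particularly since clotted blood can yield DNA of variable quality. However, all samples share one extraction method, are normalised in concentration, and are coded and randomised across plates. MassARRAY also uses short amplicons that tolerate some degradation. Any remaining errors should be infrequent and similar across groups, pulling the cancer estimate slightly towards 1 without creating a gastritis association. Shared ancestry limits population stratification, and prespecifying the combination avoids the inflation that comes from selecting the best of many.

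Sampling error could also blur the difference, but the numbers are adequate. If, for illustration, 30% of controls carry the combination, about 44% of cancer patients and 30% of gastritis patients should do so. Rough 95% confidence intervals would be 1.4–2.3 for cancer and 0.8–1.25 for gastritis. The estimates are correlated because they share controls, so their difference is best tested by comparing cancer directly with gastritis, which should also give about 1.8 with high power.

The straightforward expectation holds. The cancer odds ratio should be clearly higher, at about 1.8 with an interval excluding 1, while the gastritis odds ratio should lie close to 1 with an interval that very probably includes it.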